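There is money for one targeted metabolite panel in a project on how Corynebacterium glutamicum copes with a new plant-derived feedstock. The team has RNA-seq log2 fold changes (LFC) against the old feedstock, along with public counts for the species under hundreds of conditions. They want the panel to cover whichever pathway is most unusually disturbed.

Choosing the panel means comparing genes with different habitual ranges. Roughly, |LFC| = habitual response × treatment-specific factor, so raw rankings favor variable pathways. Logarithms make these terms additive, letting regression remove the first.

From the public counts, LOESS-fit the standard deviation of log2(RPKM + 1) against its mean. Each gene's residual plus the average fit gives its transcriptional plasticity. For significant genes in each direction, LOESS-fit log10|LFC| against log10(plasticity), obtaining residuals e and mean fit m. Run enrichment on sign(LFC) × (10^e + 10^m), and let the panel test the leading candidate.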